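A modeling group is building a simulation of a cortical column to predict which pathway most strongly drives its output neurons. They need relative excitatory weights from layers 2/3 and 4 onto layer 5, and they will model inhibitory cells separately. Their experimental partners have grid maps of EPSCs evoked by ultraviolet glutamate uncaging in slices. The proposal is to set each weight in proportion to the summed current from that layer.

Take the weights from maps made while halorhodopsin silences parvalbumin (PV) interneurons, using 593 nm light from 7 ms before to 60 ms after each flash.

To see why, let E be the input a layer would deliver if its stimulated excitatory cells fired unopposed. The flash also excites PV cells, which spike sooner and apparently leave only a fraction f of that input. The standard map measures M = fE. For two layers, M₁/M₂ = (f₁/f₂)(E₁/E₂). Since f varies by layer, the bias does not cancel, and a simulation that adds inhibition would count part of it twice.

Clamping the recorded cell cannot change f, because the spikes are lost upstream. GABA-A blockers cause epileptiform activity, whereas brief PV silencing moves f toward one without it.

Map each cell both ways. Sum EPSC amplitudes with onsets at 3–25 ms, subtract spontaneous rate × mean amplitude × 22 ms, and use the silenced totals. Evidence is sparse, so measure each layer's silenced-to-control ratio yourself. Residual inhibition and cut axons mean these totals remain lower bounds.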